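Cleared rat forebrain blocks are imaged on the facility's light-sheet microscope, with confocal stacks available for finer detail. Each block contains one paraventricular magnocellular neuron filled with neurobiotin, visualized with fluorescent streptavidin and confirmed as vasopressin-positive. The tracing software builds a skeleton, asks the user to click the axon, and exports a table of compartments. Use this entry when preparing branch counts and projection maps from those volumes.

One vasopressin magnocellular neuron can give rise to several axon-like processes, however it is imaged. A single click may therefore leave axons in the dendrite table.

1. Clear the default labels and seed every process on the soma and proximal dendrites. Confirm attachments in confocal stacks, because touching fibers can appear fused.

2. Follow each seed to its tip before assigning it, since axons may initially travel among dendrites.

3. Mark fibers sweeping past the fornix toward the median eminence as main axons, and their branches as collaterals. This keeps branches from being counted as origins.

4. Mark other independent fibers as axon-like when they show long untapered courses, extensive fine beaded arbors or vesicular glutamate transporter 2. Keep short beaded twigs on dendrites unresolved, because dendrites also bead.

5. Inspect beyond myelinated tracts manually, since software stops where signal drops. Flag bridged gaps as inferred.

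6. Export minimum counts per class, with and without unresolved twigs. Few cells have been described this way, so establish the number afresh in every volume.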